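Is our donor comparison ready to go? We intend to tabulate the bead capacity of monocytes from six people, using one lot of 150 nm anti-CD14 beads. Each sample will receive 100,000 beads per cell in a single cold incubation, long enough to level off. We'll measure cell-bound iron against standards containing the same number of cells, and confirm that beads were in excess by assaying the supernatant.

Cellular material could bias an iron assay, but your cell-containing standards allow for that.

It's the proof of excess that I would question, because it measures total material when what counts is functional material. A scarce active fraction can vanish almost unnoticed from a bulk measurement. The amount bound then reflects how much of that fraction was supplied.

Your supernatant assay will count a poorly coated bead the same as a good one. If the good ones run out, as is suspected for these beads, all six capacities will read low, and real differences between donors might be flattened too.

I wouldn't run it yet. Finding 95% of the beads free is compatible with cells at only half of capacity, so saturation must be shown by offering fresh beads. Split each donor's cells into parallel tubes for one to five rounds of 30 minutes at 4°C. Between rounds, pellet at 300 × g for 10 minutes and replace the supernatant with a new dose. Carry antigen-negative cells through too, since background accumulates. Wash twice, assay, and enter for each donor the level beyond which more rounds bring no specific gain.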